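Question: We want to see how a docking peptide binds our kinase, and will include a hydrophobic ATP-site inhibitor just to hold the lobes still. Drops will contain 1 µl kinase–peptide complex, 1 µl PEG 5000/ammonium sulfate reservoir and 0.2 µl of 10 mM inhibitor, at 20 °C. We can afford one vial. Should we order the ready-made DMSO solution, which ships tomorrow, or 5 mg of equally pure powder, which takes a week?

Best answer: One of those choices fixes the solvent before you know how it performs at the destination. That matters whenever a water-shy substance is delivered into water, because a liquid that dissolves it easily when neat may do very little as a minor ingredient.

Your inhibitor will be close to millimolar in a salty drop that is only one part in eleven DMSO. Since it is merely a helper, you'd be apt to blame any precipitate on the peptide, and could spend months redesigning that.

Order the powder. An inhibitor delivered in DMSO can fall out of a PEG/salt drop so heavily that no crystals form, and another stock solvent can save the experiment. Powder lets you try both.

Dissolve one portion in DMSO and another in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. For 10 mM, the microliters needed per milligram are 100,000 divided by the molecular weight. Cremophor probably keeps the compound dispersed in micelles, but the blend isn't widely validated, and your complex may not tolerate it.

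Add 0.2 µl of each stock to separate 2 µl drops, beside protein-free and inhibitor-free controls. If the DMSO stock precipitates heavily even without protein, move to the blend before cutting the dose, and check any crystals for both inhibitor and peptide with omit maps.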